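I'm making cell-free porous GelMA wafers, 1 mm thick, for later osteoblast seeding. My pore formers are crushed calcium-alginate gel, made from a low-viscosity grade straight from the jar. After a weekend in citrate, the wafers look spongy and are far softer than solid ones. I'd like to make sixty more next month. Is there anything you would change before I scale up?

Yes, shorten the alginate beforehand. Soft, spongy wafers can still contain it, because citrate releases the crosslinks while long chains apparently stay stuck within GelMA. Three days of covered stirring at 80 °C, at 20 mg/mL in water, should give roughly 16 kDa. Follow with 3.5 kDa dialysis and freeze-drying, then make wafers and leach for 48 hours at 37 °C in 55 mM citrate in phosphate-buffered saline. Not every lab sees the same outcome, so first use fluorescent alginate, heated and unheated, to see whether wafer centers go dark.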